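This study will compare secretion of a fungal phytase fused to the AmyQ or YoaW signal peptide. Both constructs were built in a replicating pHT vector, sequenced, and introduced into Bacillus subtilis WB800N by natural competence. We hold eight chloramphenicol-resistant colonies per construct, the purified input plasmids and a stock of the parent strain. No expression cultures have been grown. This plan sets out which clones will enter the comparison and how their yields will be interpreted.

A clone will qualify only on evidence of free plasmid. WB800N carries a pBR322 derivative at ispA, including bla, the ColE1 origin, much of tetA and cat interrupted by neo. Backbone PCR should therefore be positive in the parent. Recombination at this site can also yield resistant clones holding just the marker or an integrated cassette, whose low output could be blamed on the signal peptide.

If the markerless host KO7 can be obtained, we will transform it instead, deleting wprA if all eight protease deletions are needed. Otherwise we will proceed as follows.

1. We will restreak the candidates and include untransformed WB800N in every test.
2. We will amplify across a vector-insert junction, which establishes the cassette's presence but not its location.
3. We will test neomycin resistance. Loss suggests that vector cat replaced the interrupted copy, but retention does not exclude integration.
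4. We will treat cells with 1 mg/mL lysozyme for 30 minutes at 37 °C and miniprep them.
5. As the deciding test, we will run uncut and digested preparations beside the input plasmid. Passing requires free plasmid and the full expected fragment pattern, with neither seen in the parent.
6. If DNA is too scarce, we will transform it into E. coli and digest several recovered plasmids. We will flag this as weaker evidence, because rare excised circles also transform.
7. We will freeze only passing clones and repeat the plasmid check after expression or any fall in yield.

An integrated copy can accompany free plasmid. Where that would affect interpretation, we will test chromosome-vector junctions or assemble the genome de novo, since reference mapping alone misses foreign DNA.

These criteria rest on mechanism, as the frequency of integration and its cost in yield are unmeasured. We will report exclusions for each construct and will not infer integration from low yield alone, because signal peptides can themselves change secretion severalfold.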